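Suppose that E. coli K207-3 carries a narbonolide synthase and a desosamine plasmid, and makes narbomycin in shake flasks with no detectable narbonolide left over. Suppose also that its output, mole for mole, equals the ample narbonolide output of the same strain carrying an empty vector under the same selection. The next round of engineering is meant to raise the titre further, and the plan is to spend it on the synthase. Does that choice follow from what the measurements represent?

It does, as a balance on the polyketide ring shows.

Each ring recovered as product is either narbonolide, the aglycone, or narbomycin, its glycoside. Call their molar concentrations A and G. Total output is T = A + G, and conversion is f = G/T. Let T₀ be the output with the empty vector, and let r = T/T₀ be the share retained when the sugar genes are present. Substitution gives

G = T₀ × r × f.

Titre therefore depends on what the synthase delivers alone, how much of that output survives addition of the sugar pathway, and how much receives a sugar.

The absence of aglycone sets f close to 1, but says nothing about r. That matters when the sugar strain makes far fewer moles than its control. In E. coli, adding the desosamine pathway can bring r down to roughly 1/30 with conversion still complete, and deleting host pathways that share its TDP-sugar precursor then raises titre more than tenfold.

Here, however, the two strains give the same ample molar output. Both r and f are close to 1, so the expression reduces to G ≈ T₀. There is little lost output for deletions to recover, and no leftover aglycone for faster sugar transfer to convert. The term to raise is T₀.

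Proceed as follows.

1. Build the planned synthase variants, leaving the host and sugar plasmid as they are.
2. Grow them beside the current producer with the same medium, selection and harvest time.
3. Quantify narbomycin and narbonolide against separate standards, checking extraction recovery and cell density.
4. Divide each mass concentration by its molar mass, and calculate T and f for each variant.
5. Keep the variants that raise G.

Spend this round on the synthase, as planned.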